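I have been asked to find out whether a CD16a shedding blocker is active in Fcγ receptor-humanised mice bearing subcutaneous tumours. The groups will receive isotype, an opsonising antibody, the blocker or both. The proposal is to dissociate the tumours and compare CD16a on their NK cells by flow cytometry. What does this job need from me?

The only tissue being sampled is tumour. With some antibody and model pairings, the combination lowers CD16a on tumour NK cells and macrophages, yet protects it on blood NK cells and inhibits tumour growth. I could therefore discard an active blocker. I need the percentage of CD16a-positive NK cells in blood too. First I'll confirm that the opsonising antibody alone lowers it against isotype, then ask whether adding the blocker prevents that loss. Rescue would indicate systemic activity, without proving that cleavage has stopped. I'll collect both tissues and won't reject the blocker on tumour staining alone.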